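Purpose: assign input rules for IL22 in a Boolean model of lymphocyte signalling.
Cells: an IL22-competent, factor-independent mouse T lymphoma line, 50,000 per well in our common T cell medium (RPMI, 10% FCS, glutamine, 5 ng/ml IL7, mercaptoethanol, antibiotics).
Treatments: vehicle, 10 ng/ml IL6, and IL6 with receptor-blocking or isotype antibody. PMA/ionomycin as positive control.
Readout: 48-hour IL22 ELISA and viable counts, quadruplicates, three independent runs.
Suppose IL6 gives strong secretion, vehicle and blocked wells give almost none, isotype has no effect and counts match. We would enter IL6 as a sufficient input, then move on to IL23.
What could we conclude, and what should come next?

Loss of secretion with receptor blockade, alongside an inactive isotype, would tie the response to IL6 signalling and argue against a contaminant in the cytokine stock. Matching viable counts would exclude a simple difference in growth or survival, and three independent runs are adequate for such a large contrast. IL6 would clearly be inducing IL22 under these conditions.

Those conditions include 5 ng/ml IL7 in every well. IL7 is itself a signalling input, acting through STAT5 and PI3K, and it could cooperate with the STAT3 activation that IL6 supplies. The vehicle wells therefore test IL7 alone, while the treated wells test IL6 plus IL7. The rules "IL6" and "IL6 AND IL7" predict identical results throughout, including in the blocked wells. Factor independence does not separate them, because cells that grow without IL7 may still need it to express a cytokine. I cannot tell whether this line does, but that distinction is exactly what a Boolean rule records, and the same ambiguity would carry into the IL23 experiment.

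Serum is also a shared background, but it can reasonably be declared part of the model's fixed context. A defined cytokine feeding the pathways being modelled is harder to treat that way. Fortunately, a factor-independent line should tolerate its removal.

Before entering the rule, wash the cells, passage them in medium without IL7, and compare neither cytokine, IL7 alone, IL6 alone and both, using the same ELISA and counts. If IL6 alone gives strong secretion, enter it as sufficient in this line and test IL23 in IL7-free medium. If only the combination does, with comparable viability, enter IL6 AND IL7 and test IL23 both with and without IL7.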